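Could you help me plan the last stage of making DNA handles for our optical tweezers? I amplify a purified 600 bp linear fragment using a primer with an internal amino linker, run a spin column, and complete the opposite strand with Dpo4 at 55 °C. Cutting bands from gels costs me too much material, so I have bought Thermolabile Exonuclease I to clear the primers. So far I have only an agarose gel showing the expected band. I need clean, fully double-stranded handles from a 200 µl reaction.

Put the reaction through a second column as soon as the Dpo4 incubation ends, before any exonuclease goes in. This takes away the polymerase and dNTPs, so surviving primers cannot be extended.

Although the exonuclease works in your fill-in buffer, Dpo4 also works at 37 °C. At that temperature, primers can hold together through matches too short to last at 55 °C, and Dpo4 can copy them into dimers. Those duplexes resist Exonuclease I and may follow your handles through a column. You cannot rely on digestion getting there first.

1. Examine the purified PCR product by denaturing PAGE with SYBR Gold. Neither your first column nor your agarose gel establishes that the primers are gone.
2. Perform the fill-in and column-purify immediately. Omit this column only if step 1 showed no primer. A quick heating step is no replacement, since Dpo4 is thermostable.
3. Bring the eluate to 200 µl with ThermoPol buffer at a final 1X to supply magnesium, and save an aliquot.
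4. Add 1 µl of Thermolabile Exonuclease I to the cooled sample and incubate for 4 minutes at 37 °C.
5. Keep the tube on ice until the block is at 80 °C, then heat it for 1 minute.
6. Purify on a final column, washing twice and eluting in 10 mM Tris-HCl, pH 8.0.
7. Run the saved aliquot beside the finished handles on native and denaturing gels.

You want full-length DNA with nothing new beneath it. A band between primer and handle suggests dimers, even if the primer has faded. Extra exonuclease is unlikely to help, so gel-purify or remake that batch.

These gels matter because the advice rests on qualitative experience, with no established safe primer level. Also keep using your linear starting fragment, as plasmid would survive digestion.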